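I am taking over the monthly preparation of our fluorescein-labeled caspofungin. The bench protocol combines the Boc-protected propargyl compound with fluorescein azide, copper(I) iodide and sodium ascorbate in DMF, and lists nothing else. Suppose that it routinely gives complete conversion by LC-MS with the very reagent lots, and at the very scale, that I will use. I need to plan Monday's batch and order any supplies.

This coupling can yield nothing without a copper ligand, even with protected amines, so on an untried setup I would include 2,2′-bipyridine and compare it with a tiny ligand-free reaction. But outcomes depend on the lab, and what counts is how my own material behaves. Here the existing protocol already gives complete conversion with the same lots at the same scale. Whatever causes failures elsewhere, there is no missing conversion for bipyridine to recover. I'll order nothing extra, follow the protocol on Monday and take the usual LC-MS sample before purifying.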